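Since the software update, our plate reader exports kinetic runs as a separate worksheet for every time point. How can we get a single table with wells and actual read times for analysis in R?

I'd combine the sheets directly in R with readxl and the tidyverse. Assuming each holds a 96-well grid and a time cell, adjust the two ranges here to match yours:

```r
library(readxl)
library(tidyverse)

f <- "run.xlsx"
dat <- map_dfr(excel_sheets(f), function(s) {
  stamp <- read_excel(f, s, range = "B2",
                      col_names = "time")$time
  read_excel(f, s, range = "B6:M13",
             col_names = as.character(1:12),
             col_types = "text") |>
    mutate(row = LETTERS[1:8]) |>
    pivot_longer(-row, values_to = "raw") |>
    transmute(sheet = s, time = stamp,
              well = paste0(row, name),
              raw, value = as.numeric(raw))
})
```

This gives one row per well per read, with overflow flags preserved in the raw column. Exclude any summary sheets from the list first. For date-time stamps, get elapsed seconds with `as.numeric(difftime(time, min(time), units = "secs"))`, parsing them with lubridate first if they arrive as text.

Check that the times are measured ones, since sheet names may only give the programmed interval. If they're missing, try the text or XML export or the run log. Compare one well's curve with the reader's display before trusting the import.

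It's also worth looking for a list or column layout in the export settings. The update may simply have reset the default, in which case you can re-export your saved runs.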